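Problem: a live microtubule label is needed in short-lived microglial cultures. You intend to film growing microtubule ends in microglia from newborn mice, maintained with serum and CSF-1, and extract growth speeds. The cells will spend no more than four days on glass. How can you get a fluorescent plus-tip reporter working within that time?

Solution: use single-stranded AAV-DJ. In these cultures it yields trackable comets two days after infection, whereas waiting 5-7 days for a microglia-evolved capsid overruns your window. Results differ between labs, so include untreated, virus-only and LPS-treated wells the first time. At 48 hours, expect comets in the virus-only well, with survival and inflammatory markers resembling untreated cells. Otherwise, try another dose or lot before resorting to mRNA or a specialized capsid. Infect with CBh-driven plus-tip eGFP at an MOI of 5 × 10^4 the day after plating, and film two days later.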